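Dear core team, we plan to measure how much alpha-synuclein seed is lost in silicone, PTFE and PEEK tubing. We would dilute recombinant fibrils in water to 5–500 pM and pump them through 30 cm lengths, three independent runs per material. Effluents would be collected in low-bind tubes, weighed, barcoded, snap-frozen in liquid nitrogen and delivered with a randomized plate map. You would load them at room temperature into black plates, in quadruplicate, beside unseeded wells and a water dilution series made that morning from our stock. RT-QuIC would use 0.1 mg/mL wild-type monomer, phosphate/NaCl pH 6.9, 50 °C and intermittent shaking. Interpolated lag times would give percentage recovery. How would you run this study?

Converting lag time to percentage recovery requires a fibril in the effluent to seed as well as a fibril in the standards. Your effluents would be diluted, held in tubes, frozen and thawed, whereas the standards would be diluted that morning and used directly.

That difference matters for picomolar alpha-synuclein in plain water. Freezing concentrates fibrils between ice crystals and exposes them to interfaces with no buffer or carrier to protect them. Clumping, cold-induced disassembly or adsorption could lengthen the lag and look like tubing loss. Fragmentation could instead create new growing ends and hide a real loss. Snap-freezing and low-bind tubes may limit these effects, but cannot be assumed to remove them. Because the effects may vary with concentration, even comparisons among the three materials could be distorted, although their order would probably survive.

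Other risks concern me less. Shaking at 50 °C could promote spontaneous aggregation, but the unseeded wells will show whether that overlaps with your weakest samples. Water dilutes the reaction buffer equally in samples and standards at equal loading volumes. Weighing accounts for liquid left in the tubing, and the randomized map guards against plate position effects. Pumping could itself fragment fibrils, but that is part of what passage does to seeding activity, which is the quantity this assay measures.

I would run the study with one change: prepare the calibration series on the pumping day from the same starting dilutions, and treat it exactly like the effluents except for passage through the tubing. Match the tubes, volumes, holding time, freezing, storage and thawing, and carry the series low enough to bracket depleted effluents. Then report recovered seeding activity against that curve. I am fairly confident that fresh standards risk attributing handling effects to the tubing, though I cannot predict the size or direction of the error.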